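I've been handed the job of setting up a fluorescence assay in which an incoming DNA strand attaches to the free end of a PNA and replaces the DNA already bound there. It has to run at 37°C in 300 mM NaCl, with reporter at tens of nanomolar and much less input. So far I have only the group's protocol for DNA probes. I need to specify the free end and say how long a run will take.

My instinct is to borrow six bases and 10⁶ M⁻¹s⁻¹ from the old protocol, but that would overestimate speed at least tenfold. With a PNA toehold, the rate grows roughly exponentially out to ten bases and still only nears 10⁵ M⁻¹s⁻¹. So I'll specify ten, with no self-complementarity or purine-rich runs. Any economy must come from the duplex, as far as stability permits. I can't assume that going beyond ten helps.

How long should I promise? Excess reporter at concentration R gives 90% signal after 2.3/(kR). If I choose 50 nM, that's eight minutes with luck and 26 minutes if k is 3 × 10⁴ M⁻¹s⁻¹. I'll quote half an hour provisionally. Adding reporter would save time at the price of background.

Those numbers may not transfer exactly to my sequence. My first run will use pure input, sampled every 15 seconds for an hour or more, with a separately established endpoint. I'll fit a single exponential, take k = k_obs/R, and see whether twice the reporter gives twice the k_obs before writing the protocol.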